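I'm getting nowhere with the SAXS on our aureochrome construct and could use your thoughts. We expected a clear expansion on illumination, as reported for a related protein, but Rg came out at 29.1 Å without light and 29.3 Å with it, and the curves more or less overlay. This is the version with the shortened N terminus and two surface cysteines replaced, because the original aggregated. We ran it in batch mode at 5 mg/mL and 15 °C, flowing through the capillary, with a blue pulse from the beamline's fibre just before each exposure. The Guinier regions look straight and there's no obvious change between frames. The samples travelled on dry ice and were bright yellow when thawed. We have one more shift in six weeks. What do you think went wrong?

My best bet is that too little protein was lit when it reached the beam. With flow, a brief pulse can miss the volume being measured or fail to saturate it. Alternatively, stray light may have activated your dark sample. Yellow colour doesn't establish switching.

The other main suspect is the construct, since truncation or cysteine replacement could uncouple the response. Also, 5 mg/mL could mask light-induced dimerisation.

At home, measure bleaching at 450 nm and recovery at 15 °C, mimicking the beamline illumination. If it won't bleach even in strong light, check that the reactive cysteine survived. Otherwise, compare light and dark by SEC or limited proteolysis, restoring the N terminus if nothing changes.

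Next shift, illuminate the reservoir and capillary continuously, prepare darks under red light, run 1, 2.5 and 5 mg/mL, and bring a known responder.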